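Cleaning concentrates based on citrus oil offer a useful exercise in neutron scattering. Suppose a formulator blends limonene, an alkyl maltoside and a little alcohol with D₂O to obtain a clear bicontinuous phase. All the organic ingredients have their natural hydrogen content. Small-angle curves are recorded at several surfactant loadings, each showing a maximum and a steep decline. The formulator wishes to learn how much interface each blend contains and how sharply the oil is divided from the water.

The customary description of the decline, I = Kq⁻⁴exp(−q²t²), pictures a single step between oil and water, smeared by a roughness t. A thick layer of hydrated sugar groups probably adds an intermediate level. Its roughly q⁻² contribution counteracts the exponential damping, so a convincing fit can return a t that is too small and a specific interface S/V that is too large. This account has not been tested directly, and the bias in any particular maltoside must be judged from its own curves.

Analysis therefore begins at the maximum. A separate Teubner–Strey fit gives the repeat distance d and correlation length ξ, the most trustworthy quantities, though multiple scattering can reduce ξ. The incoherent background is then established independently where possible, because an adjustable one can disguise the excess. After subtraction, K and t are fitted provisionally.

The essential test is a graph of q⁴exp(q²t²)I against q. A true Porod region appears as a horizontal stretch after the peak. A bulge or upward drift that no reasonable background or t removes shows that the model does not apply, and choosing a shorter interval is no remedy. Salt-free, charged di-rhamnolipid can lack the flat stretch altogether, but other sugar surfactants need not behave that way. Identifying the origin of a bulge requires contrast variation.

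The area follows from S/V = πφ(1−φ)K/Q, with φ the oil's share of the oil-plus-water volume and the invariant Q = ∫q²I dq evaluated uniformly across blends. For bicontinuous structures only, (d/2)(S/V)/[φ(1−φ)] should lie near 6–7, and distinctly larger values indicate an exaggerated area. The alternative expression K/(2πΔρ²) carries the same error in K. Across loadings, d against S/V should have a logarithmic slope of −1, omitting curves with strong bulges.

Even after a successful test, S/V and t are reported as apparent, and a t of an ångström or two does not demonstrate a sharp boundary. After a failed test, t is withheld and S/V is omitted or marked as a likely overestimate. One reports d and ξ, adding the model-dependent value 14φ(1−φ)/d if needed.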